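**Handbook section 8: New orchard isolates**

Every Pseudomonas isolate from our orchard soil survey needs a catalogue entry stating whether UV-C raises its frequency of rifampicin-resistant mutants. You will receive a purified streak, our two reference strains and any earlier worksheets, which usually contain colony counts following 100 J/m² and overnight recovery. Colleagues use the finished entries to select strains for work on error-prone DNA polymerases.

1. Treat earlier negatives at 100 J/m² as inconclusive. Heavy killing can apparently conceal even a response of tens of fold.
2. Keep UV-sensitive isolates, because they may still carry several Pol V operons.
3. Above all, start low. Distribute independent mid-exponential cultures across 0, 2, 5, 10, 20 and 100 J/m², with identical medium, density and depth to equalise shielding.
4. Count survivors from those suspensions at once, because regrowth masks losses.
5. Recover overnight in darkness to prevent light-driven repair, then determine resistant cells per viable cell.
6. Divide each dose's median frequency by the unexposed median. Use rank tests, since occasional jackpots skew counts, and correct for multiple comparisons.
7. Expose Pol V-positive and Pol V-negative references alongside, since some induction needs no Pol V.
8. Adjust the range, which rests on limited evidence. Go lower if the smallest dose responds best or kills heavily. Check lamp and shielding if nothing dies.
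9. Catalogue dose, survival and induction together. "Not detected" requires well-survived low doses, and naming a polymerase requires genetic evidence.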